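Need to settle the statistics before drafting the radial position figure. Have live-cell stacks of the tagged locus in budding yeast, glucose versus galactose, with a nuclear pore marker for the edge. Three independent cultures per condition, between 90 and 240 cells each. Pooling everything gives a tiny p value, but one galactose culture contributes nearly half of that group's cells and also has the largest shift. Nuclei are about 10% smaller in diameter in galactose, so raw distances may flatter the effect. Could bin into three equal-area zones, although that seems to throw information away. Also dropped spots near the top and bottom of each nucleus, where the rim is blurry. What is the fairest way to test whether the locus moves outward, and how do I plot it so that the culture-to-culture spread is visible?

Treat the culture as the unit of replication, so the test compares three values against three. The pooled p value treats cells as independent and lets your largest galactose culture dominate.

1. Normalise each cell. Divide the spot's distance from the envelope, d, by that nucleus's radius, R. If you measure in the spot's focal plane, use that plane's radius and calculate (1 − d/R)². This is the continuous version of equal-area zones, with 1 at the edge and a mean of 0.5 for random positions. For true 3D distances, cube instead, though excluding the poles alters the random expectation.

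2. Apply one exclusion rule. Dropping the poles is standard, but define the cutoff as a fraction of nuclear radius so that smaller nuclei are treated equally. Report the fraction excluded per culture.

3. Test the culture means, weighted equally. Use a two-sided paired t test if each starter was split between sugars, and Welch's test otherwise. Report the difference and its 95% confidence interval. Avoid rank tests, which cannot reach two-sided significance with three replicates.

4. Check robustness. See whether the other two galactose cultures also shift outward, and whether the shift holds among nuclei of similar size.

5. Draw a SuperPlot. Show cells as faint points in a separate swarm for each culture, with the six means as large symbols, joined if paired. Give cell counts in the legend. Six cumulative distribution curves make a good companion panel, since they reveal whether only a subset of cells moves.

A mixed model with culture as a random effect is useful if you want to adjust for nuclear size, provided it uses small-sample degrees of freedom. Keep the outer zone percentage as a secondary summary for comparison with published work.

If the interval spans zero, report the shift as suggestive and add a fixed number of cultures, perhaps three per condition. About 100 cells each is plenty.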